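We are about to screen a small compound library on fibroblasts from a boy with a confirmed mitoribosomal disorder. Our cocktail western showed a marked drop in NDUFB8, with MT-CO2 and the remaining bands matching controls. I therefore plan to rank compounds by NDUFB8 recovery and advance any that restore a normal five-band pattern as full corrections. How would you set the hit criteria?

Establish what needs correcting first. MT-CO2 can look healthy in these disorders despite deficient complex IV, so your "full corrections" could leave that enzyme impaired. How often this happens is unknown, so check your line.

Before screening, measure complex I and IV activities in untreated cells and controls, and run a separate western for nuclear-encoded COX4. If complex IV activity is below the reference range, or COX4 is consistently low, require hits to restore the affected readouts along with complex I. Never normalize to COX4, and give no credit for MT-CO2 that was normal already.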